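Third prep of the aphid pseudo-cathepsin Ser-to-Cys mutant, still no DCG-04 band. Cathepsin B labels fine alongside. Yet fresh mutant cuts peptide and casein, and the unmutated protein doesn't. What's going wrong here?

My best bet is that you have restored activity, but the enzyme reacts poorly with DCG-04. The inactive parent argues against a contaminating protease, and cathepsin B shows that the probe and detection work. Restoring the cysteine leaves a pseudoenzyme's other substitutions in place, so it may cut substrates yet resist both E-64 and the related DCG-04. It may also digest itself before it labels.

Before making a fourth prep, find when activity peaks during any activation, which may be within minutes. Immediately preincubate that material for 15 minutes with vehicle, 10 µM DCG-04, or 10 and 100 µM E-64. Use the buffer in which it cuts peptide, with 2 to 5 mM fresh DTT. Then compare initial rates with an aliquot assayed at the start.

- If only E-64 inhibits, the probe probably fits badly. Try 20 to 50 µM, for two to four hours if the enzyme lasts, with the parent and an E-64-blocked sample as background controls.
- If neither inhibits well, the site probably disfavors epoxides, which doesn't rule out rescue. Try a vinyl sulfone or acyloxymethyl ketone probe, ideally matching your substrate's P2 residue.
- If DCG-04 inhibits, you are probably labeling too little protein to see, since a tiny active fraction can give plenty of turnover. Load more or enrich on streptavidin beads, and look at both mature and proenzyme sizes. If it is mostly proenzyme, try activating briefly at pH 4 to 4.5.
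- If the vehicle sample loses activity too, the enzyme is oxidizing, unfolding or digesting itself. Label straight off the column, with probe present during any activation. This becomes my first suspect if you have been assaying fresh protein but labeling stored aliquots.

You can make the case without a band. Activity should rise with mutant concentration while identically treated parent and any mock activation stay at background. Check on a gel that the parent matured and survived, or its inactivity tells you little. Then remove the DTT, block with about 1 mM MMTS, and see whether excess DTT restores activity. Reversible inhibition, insensitivity to AEBSF, pepstatin and EDTA, and loss of activity when you also mutate the catalytic His would be strong further evidence for a restored cysteine protease.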